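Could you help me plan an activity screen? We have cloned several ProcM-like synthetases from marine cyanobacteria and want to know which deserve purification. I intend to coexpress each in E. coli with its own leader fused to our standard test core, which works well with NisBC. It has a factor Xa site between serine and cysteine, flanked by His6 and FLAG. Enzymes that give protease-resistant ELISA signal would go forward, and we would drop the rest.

Signal survives in this assay when a thioether holds the two tags together across the cut. A positive therefore needs an active enzyme that also accepts the entire core, tags included. Success with NisBC does not establish that. Highly charged FLAG can leave ProcM itself looking inactive, so your screen could discard good enzymes.

1. Build two reporters for each candidate, one with His6 and FLAG and one with His6 and the more neutral HA. HA can rescue cyclization by ProcM, but the evidence is slim and its relatives may have other preferences.
2. Capture by His6, detect the second tag, and express digested signal as a percentage of mock-digested signal.
3. Compare each reporter with its own enzyme-free control and with alanine substitutions at each ring residue.
4. Advance candidates that clearly exceed background with either tag, and verify their rings by tandem mass spectrometry.
5. Before dropping a candidate, coexpress its natural precursor and check for dehydration, which subtracts 18 Da at each site.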